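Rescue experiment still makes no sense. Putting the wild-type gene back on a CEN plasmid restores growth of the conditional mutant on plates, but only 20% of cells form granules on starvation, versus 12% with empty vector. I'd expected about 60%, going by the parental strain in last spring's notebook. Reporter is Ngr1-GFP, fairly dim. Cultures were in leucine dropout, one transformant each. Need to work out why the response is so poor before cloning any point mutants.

I suspect the assay conditions more than the rescue, because last spring's 60% may not apply to these cultures. Growth in leucine dropout can change the starvation response, especially if the old experiment used YPD, and a dim reporter makes counts sensitive to imaging settings. With one transformant each, you also can't tell whether 20% differs from 12%.

Run the parent with empty vector beside the mutant with empty vector and with the rescue plasmid, using three transformants each. Include the untransformed parent under last spring's conditions. Harvest at OD600 0.4 to 0.6, apply the same restrictive treatment, and wash twice into the matching prewarmed medium lacking only glucose. Image fed cells and samples at 10, 30 and 60 minutes, scoring about 200 cells blind.

If your restrictive treatment is heat, include an unshifted parent too. An hour at 37°C can itself suppress these granules, which could hide a rescue. If only the shifted parent is low, try ten minutes in prewarmed 37°C medium or an hour at 33°C, confirming that this still inactivates your allele.

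If the parent is low only in dropout, the medium or vector is responsible, and your rescue may already be complete. Grow under selection overnight, then give everything two or three doublings in the old medium. Most cells will keep a CEN plasmid that long, which you can check by plating with and without selection.

If the parent is low in both media even without heating, look at detection and glucose carryover. Compare raw images with last spring's, try longer exposures or 2 by 2 binning, and wash more thoroughly. If Ngr1 remains marginal, switch to the much brighter Pab1-GFP.

If the parent reaches 60% in dropout and the new transformants do too, your first clone was a dud. If they all stay low, rescue really is incomplete. Growth over days can need less functional protein than a response within minutes, or the mutant protein may interfere. Sequence the insert and check that it has its native promoter and terminator, then repair the genomic allele. Failure after repair points to a background mutation, which calls for a backcross.

Hold the point mutants until wild-type rescue matches the same-day parent. If that takes genomic replacement, build them that way too.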